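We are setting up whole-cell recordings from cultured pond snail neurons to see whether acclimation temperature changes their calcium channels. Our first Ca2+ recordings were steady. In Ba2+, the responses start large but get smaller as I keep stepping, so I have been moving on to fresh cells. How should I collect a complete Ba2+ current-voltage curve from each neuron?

Before discarding more cells, try stepping to -200 mV for 50 ms immediately before every test pulse. Snail neurons can show pulse-dependent Ba2+ decay, which depresses a curve's later points. In Trichoplax CaV2, such decay outlasts 60 s rests at -100 mV, but this prepulse stops it.

It may not transfer to your neurons, so compare repeated +10 mV steps with and without it, watching leak. Also double the interval to test for accumulated inactivation, and use a Ba2+-only bath to exclude mixing effects. If the prepulse steadies responses, use it throughout.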